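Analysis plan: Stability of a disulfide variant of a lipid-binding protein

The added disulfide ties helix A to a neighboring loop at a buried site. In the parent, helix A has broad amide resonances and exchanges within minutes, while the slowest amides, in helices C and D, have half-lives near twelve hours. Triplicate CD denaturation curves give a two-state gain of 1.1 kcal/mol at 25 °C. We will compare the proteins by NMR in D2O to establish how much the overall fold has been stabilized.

The broad lines and rapid exchange mark helix A as labile, despite the buried attachment site. Anchoring it could displace the CD transition with little benefit to helices C and D, and reproducible fits would not reveal this. We therefore anticipate core slowing close to one, with the CD-derived sixfold as a probable upper limit.

Acquisition. Both samples will follow one timetable. Immediate one-dimensional spectra will capture helix A, and closely spaced two-dimensional spectra will cover 3 to 36 hours, targeting 5% rate precision. Spectra on days four and nine will cover a large effect.

Estimation. After checking for EX2 behavior, we will divide intrinsic by observed rates to obtain protection factors (PF). The global gain will be RT ln(PF_variant/PF_parent) for the most protected core amides. Helix A, where larger changes are likelier, will be reported separately.

Interpretation. Because precedent is sparse, we will test any shortfall against CD by matching solution conditions and checking concentration dependence. Sharper lines, more helical shifts and slower proteolysis in helix A would support local stabilization.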